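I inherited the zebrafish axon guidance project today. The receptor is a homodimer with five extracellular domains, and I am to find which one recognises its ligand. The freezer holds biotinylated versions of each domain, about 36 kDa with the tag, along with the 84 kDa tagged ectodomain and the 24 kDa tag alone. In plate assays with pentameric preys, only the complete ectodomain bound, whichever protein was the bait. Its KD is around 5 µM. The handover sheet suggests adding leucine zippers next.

Before cloning anything, I need to ask what those blank wells exclude. They establish only that this assay detected no binding. A domain cut from a homodimer may lose its pairing, which a pentamer need not replace, and can still show roughly normal affinity when immobilised for surface plasmon resonance (SPR). So all five go on the instrument. If I reserved it for hits, I could discard the answer.

I will start with 150 response units of tag on streptavidin as my reference. Equal molar loading means scaling by mass, so each domain needs 150 × 36 / 24 = 225 units and the ectodomain needs 525.

The ligand should be monomeric and straight off the gel filtration column, since multimers would make binding look too tight. My series will cover 0.5 to 50 µM, at 20 µl/min for plateaus and 100 µl/min for rates.

After subtracting the reference, I will fit plateau response against concentration C with R = Rmax × C / (KD + C). The ectodomain, captured the same way, is my benchmark for KD and dissociation rate. One site predicts an Rmax of captured response × ligand mass / fragment mass. If I get much less with an ordinary KD, I will suspect a partly active preparation. Anything blank gets another try at higher density, with the reference raised to match. I also want overlapping duplicates after regeneration and agreement between independent batches.

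If a domain binds specifically and saturably with about the benchmark affinity, I will assign it the main site, leaving open whether it needs to dimerise. Crowding on the chip might restore pairing, or measuring without washes might explain the difference, but neither is proven.

There is little evidence on how often this works. Should all five stay silent, I will examine folding and oligomeric state, and only then make neighbouring pairs and the zipper fusions.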